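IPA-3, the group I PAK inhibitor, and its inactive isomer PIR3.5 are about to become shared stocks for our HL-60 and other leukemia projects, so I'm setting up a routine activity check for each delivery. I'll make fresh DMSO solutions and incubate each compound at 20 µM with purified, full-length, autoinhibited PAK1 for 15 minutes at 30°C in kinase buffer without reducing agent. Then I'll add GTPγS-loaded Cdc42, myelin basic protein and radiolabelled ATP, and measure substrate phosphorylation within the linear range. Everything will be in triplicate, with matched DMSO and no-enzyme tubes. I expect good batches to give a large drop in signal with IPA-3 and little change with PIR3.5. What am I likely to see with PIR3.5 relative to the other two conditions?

If PIR3.5 is inactive here, its tubes should look like DMSO, while IPA-3 pulls the signal towards the no-enzyme background. I need to see whether anything in my conditions would spoil that pattern or mimic it.

Order of addition comes first. IPA-3 acts covalently on the regulatory region of autoinhibited PAK1 and prevents activation, so it would do little against an isolated kinase domain or preactivated enzyme. I'm using full-length protein and adding compound 15 minutes before Cdc42, which gives it the right target at the right time. Reducing agent would cleave its disulfide, but I've left that out.

That omission raises a question about PIR3.5, which is also a disulfide. Could it inhibit simply by modifying exposed cysteines on PAK1 or Cdc42? Some reaction is chemically possible, but a disulfide alone isn't enough for IPA-3's effect, which depends on the arrangement of the naphthol groups, and that is what differs in the isomer. Reducing agent isn't what makes PIR3.5 inactive, since it would destroy both compounds. At 20 µM I therefore expect the distinction to hold, and any appreciable general thiol damage would show up directly against DMSO.

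Could real inhibition by PIR3.5 be hidden? A reaction run to its plateau could conceal it, but I'm measuring in the linear range. Background counts could also compress the differences, but the no-enzyme tubes reveal those, and matched DMSO accounts for solvent.

Degraded PIR3.5 could look just as inactive as intact material, so a pass won't establish chemical identity. However, I'm asking whether each delivery behaves properly against PAK1, and dead IPA-3, swapped vials or an inhibitory contaminant in PIR3.5 would each break the expected pattern.

I expect PIR3.5 to give phosphorylation at or near the DMSO level, well above IPA-3 and far above the no-enzyme tubes. A small dip wouldn't surprise me, whereas a large, reproducible drop would make me question the batch. I'll run the check as planned.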